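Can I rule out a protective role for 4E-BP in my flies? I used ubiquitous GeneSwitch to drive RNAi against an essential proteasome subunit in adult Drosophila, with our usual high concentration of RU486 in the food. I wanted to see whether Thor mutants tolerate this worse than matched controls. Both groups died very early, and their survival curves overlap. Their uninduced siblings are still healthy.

Not yet. Severe proteasome loss can kill a fly whatever its defenses, so overlapping early deaths say little about protection.

Dilute the RU486 in steps until control-background flies show a definite but mild lifespan reduction. Repeat with both genotypes at two such concentrations, including drug-fed flies lacking the hairpin. For each genotype, calculate 1 − (mean lifespan with hairpin / mean lifespan without), and confirm comparable knockdown by qRT-PCR. The right concentration depends on your driver and hairpin. Equal losses under partial knockdown would be a much more convincing negative.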